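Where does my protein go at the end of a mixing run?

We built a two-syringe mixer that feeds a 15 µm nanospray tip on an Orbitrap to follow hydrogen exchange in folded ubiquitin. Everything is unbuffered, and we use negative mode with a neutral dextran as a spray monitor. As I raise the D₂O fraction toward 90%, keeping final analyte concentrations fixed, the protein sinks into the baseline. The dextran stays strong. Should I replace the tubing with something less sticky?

Traces like yours can arise during ionization, with all the protein still reaching the tip. In negative mode, D₂O appears to promote so much sodium adduction that peptide and protein signals scatter into peaks too small to see. Neutral polysaccharides mostly escape, as do RNA and extremely acidic proteins, which makes dextran a misleading monitor here.

Leave the tubing alone and run an H₂O-only control at identical flow, concentration and tip size. Then step through about 10, 25, 50 and 90% D₂O, collecting both polarities without retuning. Repeat the series. At each step, divide the control's signal-to-noise for the tallest protein peak by the new value. Isotope broadening costs some height in either polarity, but a much steeper negative-mode decline with growing sodium ladders points to solvent suppression. The evidence comes from few analytes, so this check on your own rig matters.

To regain some signal, fit a tip near 1 µm if your flow permits, or add ammonium acetate. In-source activation also helps, but check whether any of these changes alters your measured exchange.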